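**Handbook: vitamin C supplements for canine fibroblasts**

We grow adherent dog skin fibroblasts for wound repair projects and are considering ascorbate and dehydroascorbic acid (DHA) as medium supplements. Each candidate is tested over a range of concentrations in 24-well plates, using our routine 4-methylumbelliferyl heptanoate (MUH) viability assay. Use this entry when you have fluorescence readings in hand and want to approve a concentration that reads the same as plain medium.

Do not approve DHA on unchanged fluorescence alone. In glioblastoma cells, MUH can barely move while DHA lowers cell protein by up to about half. That evidence is limited and may not carry over to dog fibroblasts, so find out by staining the same wells with sulforhodamine B (SRB).

1. Seed separate plates for 24 and 48 hours, since an effect may be clearer later. Keep untreated wells within both assays' linear ranges, because saturation conceals differences.
2. Image and count parallel wells, starting before dosing. This gives a measure that depends on neither enzyme activity nor protein content.
3. Wash with PBS and add 100 µg/mL MUH in medium lacking serum and phenol red, which can interfere. Incubate at 37 °C for up to an hour and read at 355 nm excitation and 460 nm emission. This measures esterase activity, which reflects cell number only if each cell's activity is unchanged.
4. Immediately wash twice with cold PBS and fix in 10% trichloroacetic acid at 4 °C for 30 minutes. Rinse four times with water and dry. Fixing these wells lets you compare both assays on the same cells.
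5. Stain protein with 0.4% SRB in 1% acetic acid for 10–30 minutes. Rinse in 1% acetic acid to remove free dye, then dry.
6. Release the dye with 10 mM Tris base. Read absorbance at 520 nm and subtract that at 620 nm to correct for background.
7. Put each assay on the same scale with 100 × (treated − blank) / (untreated − blank). Record both at every dose, because agreement for ascorbate does not validate DHA.
8. Reject concentrations that lower SRB and counts, even if MUH is steady. Use a dead-cell stain before recording killing, since slower growth also leaves fewer cells.

Once MUH matches counts for a supplement at these doses in these fibroblasts, you may use it alone.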